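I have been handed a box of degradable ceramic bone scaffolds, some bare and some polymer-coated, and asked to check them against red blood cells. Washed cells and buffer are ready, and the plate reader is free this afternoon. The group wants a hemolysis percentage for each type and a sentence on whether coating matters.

I'll need the reader tomorrow too. These ceramics keep altering the buffer, so they could all look harmless after an hour yet lyse large, very different fractions of cells overnight. I'll run separate, equally loaded triplicates for 1 and 24 hours. Since cells age anyway, each time needs its own saline and water-lysed controls, plus scaffold-only blanks. From blank-corrected absorbances, percent hemolysis is 100 × (sample − saline)/(water − saline). I'll report both and compare coatings at 24 hours, remembering that lysis in a closed tube doesn't prove harm in the body.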